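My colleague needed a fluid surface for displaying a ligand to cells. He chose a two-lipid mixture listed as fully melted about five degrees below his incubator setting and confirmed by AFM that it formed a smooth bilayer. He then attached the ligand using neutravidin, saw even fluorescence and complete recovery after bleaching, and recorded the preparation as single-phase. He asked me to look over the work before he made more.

The neutravidin went on after the only AFM scan, in a membrane barely above its melting range. Under those conditions, coupling can itself produce nanoscale domains, so both his scan and the listed temperature describe a surface the cells will never meet. His optical checks cannot close the gap, since such domains escape resolution and leave open routes for diffusion.

I would ask him chiefly to redo the imaging in a liquid cell held at incubator temperature. He should capture a field roughly 3 µm wide, introduce his working amount of protein, and capture it again about an hour later.

He should also compare recovery rates across nearby mixtures and an unquestionably fluid bilayer, holding substrate, anchors, coverage, temperature and spot size constant. Diffusion is inversely proportional to half-time, so complete but reproducibly slower recovery points to obstacles.

Any new features are only presumed to be gel. Their absence from the coated fluid bilayer and reversible disappearance with heat would strengthen that reading. For now, his record should claim mobile ligands in connected fluid and leave the number of phases open.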